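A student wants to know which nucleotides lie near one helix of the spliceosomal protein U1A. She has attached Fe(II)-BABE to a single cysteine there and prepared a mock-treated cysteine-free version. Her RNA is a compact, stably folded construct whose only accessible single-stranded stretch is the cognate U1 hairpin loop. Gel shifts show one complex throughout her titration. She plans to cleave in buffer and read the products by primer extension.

Start from what produces a band. Radicals react close to the iron that generates them, so the intensity at nucleotide i is approximately

I(i) = B(i) + s × [θ × c(i) + W(i)].

Here B is background, s is the fraction of radicals escaping scavengers, θ is occupancy of the intended site, c is cutting from that site, and W is cutting from protein bound elsewhere. The mock control measures B, giving

R(i) = I(i)/B(i) = 1 + s × [θ × c(i) + W(i)]/B(i).

W matters when a loosely specific protein meets an unstructured pre-mRNA full of weak sites. In that case, about 9% nuclear extract with roughly tenfold excess conjugate can clarify the map, probably because competing proteins reduce W enough to justify a smaller s.

This RNA is folded, offers one loop and forms one complex. W is already negligible, so extract would merely risk lowering s and θ.

She should therefore use purified components as planned. She can normalize lanes to invariant bands, calculate R, score values of at least 2 as strong, and repeat those between 1.2 and 2.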